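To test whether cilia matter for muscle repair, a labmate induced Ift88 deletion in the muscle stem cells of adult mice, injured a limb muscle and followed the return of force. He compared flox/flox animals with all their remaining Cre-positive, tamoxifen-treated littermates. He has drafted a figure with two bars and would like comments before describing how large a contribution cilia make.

The phrase "all their remaining littermates" suggests that the control bar includes Cre-positive flox/+ mice. With one Ift88 allele deleted, these animals can have fewer ciliated stem cells and regenerate less well, narrowing the gap between the bars. He should redraw the figure with three genotypes and measure the knockout effect against Cre-positive +/+ mice only. Evidence on how far heterozygotes fall behind is limited, and their own bar will help him judge it. Failing to reach significance with a few animals would not make them valid controls.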